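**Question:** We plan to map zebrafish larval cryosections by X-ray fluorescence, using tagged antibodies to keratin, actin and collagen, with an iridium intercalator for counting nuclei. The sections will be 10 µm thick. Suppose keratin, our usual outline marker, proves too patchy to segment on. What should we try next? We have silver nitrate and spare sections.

**Best answer:** Reaching for that bottle would put a second metal stain onto an already stained specimen. A detector can distinguish two stains perfectly even when they deposit together, and the newcomer can then spoil a channel that was working.

Here, that channel supplies your nuclear count, which could rise falsely. In paraffin sections, silver nitrate applied after iridium can form flakes containing both metals, even at 10 µM. The cause is unknown, so in cryosections it is a suspicion. Spare sections given iridium alone, silver alone and both should show whether flakes appear or the nuclear pattern changes.

I would leave silver off and try combining your antibodies next. Scale each channel between its 0.5th and 99.5th percentiles, clip to between zero and one, and average those that stain well. Check that this composite covers the tissue, then pair it with iridium for segmentation.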